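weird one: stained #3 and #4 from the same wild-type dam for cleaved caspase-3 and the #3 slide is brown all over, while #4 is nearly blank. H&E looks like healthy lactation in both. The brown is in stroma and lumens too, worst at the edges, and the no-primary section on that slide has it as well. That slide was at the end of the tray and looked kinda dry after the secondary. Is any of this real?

Almost certainly not. Brown in the no-primary section can't be cleaved caspase-3 staining, and signal across stroma and lumens that is worst at the edges fits the drying you noticed, which makes detection reagents stick everywhere. The nearly blank #4 is what I'd expect from healthy lactation, when apoptotic cells are rare. I wouldn't score the #3 slide or try to rescue it.

Restain fresh sections of both glands together, ideally on the same slide, with no-primary controls. Include a positive control, such as a gland at two to three days of involution or some thymus, because you also need to know that #4 is blank for the right reason. Use a level, closed humid chamber, draw a generous hydrophobic barrier, and cover each section with about 100 to 200 µL of reagent. Drain and refill one slide at a time so the last one isn't left waiting, and give them all the same DAB time.

If the #3 no-primary comes back clean, drying was the cause. If it's still brown, run a section with DAB alone after your usual peroxidase block. Color there points to residual peroxidase, so use fresh 3% hydrogen peroxide for 10 to 15 minutes. If that section is clean, the background comes from the detection reagents. With an avidin-biotin kit, switch to an anti-rabbit HRP polymer, assuming a rabbit primary, since lactating gland is rich in biotin. Otherwise, try a mouse-adsorbed secondary and block with 5% serum from its host species. Should only #3 stay dirty, check whether it dried at dissection or fixed poorly, and use deeper sections or the contralateral gland if you have it.

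Real staining will be crisp and confined to individual cells, often rounded or shed into the lumen, with condensed or fragmented nuclei. If both glands show only the occasional cell like that and the positive control works, you can call them normal and move on.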